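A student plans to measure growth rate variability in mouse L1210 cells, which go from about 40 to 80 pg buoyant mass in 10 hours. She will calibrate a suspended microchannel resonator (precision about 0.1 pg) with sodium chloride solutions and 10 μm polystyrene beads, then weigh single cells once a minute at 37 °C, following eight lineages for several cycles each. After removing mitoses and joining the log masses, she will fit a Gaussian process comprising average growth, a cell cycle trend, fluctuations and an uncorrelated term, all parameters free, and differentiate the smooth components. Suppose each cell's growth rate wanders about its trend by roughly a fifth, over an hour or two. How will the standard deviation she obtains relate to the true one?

My first concern is that differentiating a smoothed curve can erase real fluctuations, so I need to compare signal with noise. Doubling in ten hours means a specific growth rate of about 0.069 per hour, and a fifth of that is 0.014. Each weighing has an error of roughly 0.1/60, or 0.0017, in log mass. Thirty readings then fix a half-hour slope to roughly 0.002 per hour. Fluctuations lasting an hour or two stand well above that, and the noise would have to be several times worse for smoothing to remove much of them.

Could the cell cycle trend absorb the wandering? With a single cycle I couldn't separate them, but the trend repeats with cell age and the fluctuations don't. Several cycles per lineage should leave only modest leakage.

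I also wonder about the joins, since a step would look like a burst of growth. However, a mismatch of around 0.1 pg once per cycle is small beside the roughly 1 pg that a typical fluctuation accumulates.

I therefore expect her standard deviation to be close to the true one, about 0.014 per hour for the fluctuation component, and perhaps low by a few percent to a tenth.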